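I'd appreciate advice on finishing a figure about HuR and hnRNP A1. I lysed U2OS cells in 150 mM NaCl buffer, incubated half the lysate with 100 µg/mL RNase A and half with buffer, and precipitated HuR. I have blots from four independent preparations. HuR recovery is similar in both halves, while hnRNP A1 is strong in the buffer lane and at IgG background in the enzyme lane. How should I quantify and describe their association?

You can report this association as RNA-dependent using the blots you have. Digestion in ordinary buffer becomes hard to interpret when a partner stays bound, because tightly packed particles can apparently shelter their RNA at 150 mM NaCl. That outcome calls for further digests at 450 and 600 mM with matched controls. Your hnRNP A1 already comes off at 150 mM, so the enzyme plainly reached the RNA that matters, and those extra conditions are unnecessary.

Measure the bands on unsaturated exposures and subtract background. Normalize hnRNP A1 to the HuR recovered in the same lane, then divide the treated value by the buffer value for each preparation. Plot all four ratios with their mean and spread, next to a representative blot showing input and IgG lanes. The steady HuR signal shows that loss of bait does not explain the missing partner.

Your legend can say, "Co-precipitation of hnRNP A1 with HuR requires intact RNA under these conditions, consistent with an accessible RNA bridge." Go ahead and assemble the figure.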